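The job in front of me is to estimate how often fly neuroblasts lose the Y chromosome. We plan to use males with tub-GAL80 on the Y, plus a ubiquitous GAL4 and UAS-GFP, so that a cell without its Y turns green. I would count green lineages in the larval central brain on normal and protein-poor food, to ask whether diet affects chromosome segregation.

This reporter detects the absence of GAL80 activity, which can happen with the Y still there. Larval central brain neuroblasts stop expressing intact tub-GAL80 insertions, including Y-linked ones, and go on to make green lineages. Protein-poor food can make such spontaneous clones rarer, so a plain GFP count could suggest better segregation when segregation hasn't changed.

The essential step is to look for the chromosome without relying on GAL4. I'll combine GFP staining with DNA FISH for a Y-specific repeat, using neighboring dark cells to confirm that hybridization worked. A green lineage with a Y signal won't count as a loss.

To cut the number of false candidates, I'll use one GAL4 and two tub-GAL80 copies. Both must be on the Y, or a real loss would stay dark. Depending on the line, some background may remain.

I'll survey about 20 lobes per diet, from siblings matched for stage and temperature, and compare the diets using only lineages that FISH shows to lack the Y.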